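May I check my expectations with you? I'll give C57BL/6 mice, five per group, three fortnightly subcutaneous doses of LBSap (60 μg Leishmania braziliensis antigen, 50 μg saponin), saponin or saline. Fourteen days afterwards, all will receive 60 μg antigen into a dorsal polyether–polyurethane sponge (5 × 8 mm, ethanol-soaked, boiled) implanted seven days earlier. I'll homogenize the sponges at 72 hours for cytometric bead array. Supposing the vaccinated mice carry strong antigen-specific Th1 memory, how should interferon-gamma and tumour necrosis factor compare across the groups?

A sponge implanted for seven days, and collected on day ten, contains new vessels, macrophages, neutrophils and fibroblasts. This foreign-body response, together with the injection, will produce cytokines in every mouse, so it could conceivably imitate or conceal recall. Imitation is unlikely because all groups receive the same sponge and antigen. Concealment would require a background approaching the size of the memory response. For interferon-gamma that is improbable, since a sterile implant gives T cells and natural killer cells little reason to make it. Tumour necrosis factor will have a higher baseline because macrophages produce it, but they remain capable of considerable further activation. The vascularized tissue also helps by providing access for memory cells and a supply of antigen-presenting cells.

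Lingering stimulation by saponin is another possibility. However, its innate effects largely subside within days, the challenge comes fourteen days after the last dose, and the saponin-only group would reveal any remainder.

Timing could matter if the response had already passed or the controls had caught up. At 72 hours, however, sampling falls within the usual window for delayed-type hypersensitivity. Memory Th1 cells have had time to enter, recognize antigen and activate macrophages, whereas naive mice have had too little time to deliver many primary effector cells to the sponge.

Given strong Th1 memory, both cytokines should therefore be highest in the LBSap sponges, with the saponin and saline groups lower and similar to each other. Interferon-gamma should give the clearest separation, rising from low control values. Tumour necrosis factor should rise by a smaller factor over a measurable implant background. That pattern can reasonably be read as vaccine-induced recall of the Leishmania antigen.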